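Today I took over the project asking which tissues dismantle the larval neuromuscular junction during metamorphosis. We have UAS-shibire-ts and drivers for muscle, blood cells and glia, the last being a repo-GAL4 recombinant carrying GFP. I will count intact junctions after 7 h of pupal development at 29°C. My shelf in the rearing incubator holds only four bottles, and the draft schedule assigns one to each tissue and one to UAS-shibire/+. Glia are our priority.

That schedule cannot answer the glial question. Even without shibire, repo-GAL4 stocks can leave around half to two-thirds of junctions standing, while UAS-shibire/+ looks almost normal. I could mistake a property of the stock for a requirement for glia. Muscle and blood cells will therefore wait, and a freed bottle goes to our exact GFP recombinant crossed to the background strain. I will shift all three genotypes together and credit shibire only with arrest above the higher control. Evidence for that range is slim, so my own bottle sets the baseline.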